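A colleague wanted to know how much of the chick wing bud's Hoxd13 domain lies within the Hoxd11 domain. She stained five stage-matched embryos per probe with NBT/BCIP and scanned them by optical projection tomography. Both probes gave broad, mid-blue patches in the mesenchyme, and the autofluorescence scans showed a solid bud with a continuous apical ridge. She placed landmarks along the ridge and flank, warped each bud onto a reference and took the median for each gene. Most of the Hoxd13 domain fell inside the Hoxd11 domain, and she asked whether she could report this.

Report the nested domains as she has mapped them. Her procedure suits these specimens, and there is no reason to stain new ones.

Overlap becomes suspect when dark precipitate fills a thin epithelium that also supplies landmarks. The stain blocks the autofluorescence that guides registration, and the epithelial signal maps into the mesenchyme, where it seems to share territory with other genes. In her scans, however, the ridge is continuous and the bud has no holes. Her landmarks therefore sit on anatomy she could see, and her conclusion concerns territories far thicker than an epithelium. Changing to fluorescent detection would cost time without addressing any fault in this work.

She can finish in the ordinary way by checking each warped bud against the reference, dividing the shared volume by the Hoxd13 volume and stating her thresholds. Five specimens per gene are a reasonable sample, and the median gives conservative boundaries. The legend should describe position and extent, since stain intensity cannot establish which gene is more abundant.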